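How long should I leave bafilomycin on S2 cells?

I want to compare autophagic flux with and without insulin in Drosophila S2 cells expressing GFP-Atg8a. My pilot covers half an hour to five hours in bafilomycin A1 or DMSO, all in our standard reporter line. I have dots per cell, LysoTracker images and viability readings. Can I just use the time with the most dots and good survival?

Every cell in your pilot is capable of autophagy. You therefore have no way to tell when bafilomycin starts changing the dot count for other reasons. Atg8a reporters can mark aggregates and other membranes, and neither survival nor loss of LysoTracker staining tells you what the new dots are. An autophagy-null line supplies the missing stopping point.

1. Express the same reporter in a matched line that cannot form autophagosomes, such as a verified Atg1 knockout. RNAi that leaves substantial autophagy will not work.
2. Give both lines drug or DMSO, with and without insulin. Sample closely at early times, aiming for roughly 200 cells per group and time across three independent runs. Keep your acidity and viability checks.
3. At each point, compute Δ = mean dots with drug − mean dots with DMSO. The null may have dots from the outset, so follow its Δ.
4. Find the first time when acidification is impaired and the standard line's Δ is reproducibly above zero. This is your shortest exposure.
5. Find when the null's Δ begins moving away from zero. Stay short of that, even if lysosomes are only partly inhibited. Saturated counts or ailing cells bring the limit forward.
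6. Pick one time that fits both insulin conditions and run the null at exactly that time. Its confidence interval must exclude a Δ big enough to change your conclusion. A nonsignificant test alone does not show this. If no time fits, try another dose or blocker.

For the comparison itself, calculate log2(drug mean/DMSO mean) per run, where zero means no detectable flux. Show Δ and both means as well, because insulin may shift the baseline. Then check the result with a different kind of block, such as protease inhibitors, given its own pilot in both lines.

The values will be relative, and this design cannot tell you whether bafilomycin itself stimulates true autophagy.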